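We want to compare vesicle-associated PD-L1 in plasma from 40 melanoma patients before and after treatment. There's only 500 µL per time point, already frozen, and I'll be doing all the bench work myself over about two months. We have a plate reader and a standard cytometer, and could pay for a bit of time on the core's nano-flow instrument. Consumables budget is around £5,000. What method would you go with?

I'd use size-exclusion chromatography followed by a high-sensitivity PD-L1 ELISA. It separates vesicles from soluble PD-L1, and 80 samples is manageable alone. Columns, concentrators and three or four plates should roughly fit your budget, but get quotes first.

1. Spend two weeks piloting on spare plasma, ideally including some from melanoma patients, with and without spiked PD-L1-positive vesicles. Low signal is the main risk, so choose a kit that quantifies low pg/mL levels.
2. Thaw each sample once, spin at 2,500 g for 15 minutes, and reserve 50 µL.
3. Run a fixed volume, around 400 µL, through a reusable qEVoriginal column, collecting the vesicle fractions identified in your pilot.
4. Concentrate to about 220 µL, lyse with a kit-compatible detergent, and assay in duplicate with the same detergent in the standards.
5. Report PD-L1 per mL of plasma and compare time points with a Wilcoxon signed-rank test.

Keep each patient's pair on the same column, day and plate, blinded, with a pooled control on every plate.

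If the pilot signal is too low, try capture on CD9/CD63/CD81 beads with PD-L1 staining on your cytometer, which needs less plasma but is only semi-quantitative. I'd save nano-flow for checking particle counts and sizes in a subset, since sparse PD-L1 is hard to detect on single vesicles.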